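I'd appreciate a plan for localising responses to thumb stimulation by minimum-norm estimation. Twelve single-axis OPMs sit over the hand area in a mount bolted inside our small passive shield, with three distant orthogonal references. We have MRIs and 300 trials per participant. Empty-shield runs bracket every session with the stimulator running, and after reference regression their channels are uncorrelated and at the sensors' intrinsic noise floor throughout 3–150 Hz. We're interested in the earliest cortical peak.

Distant interference looks almost uniform across a small sensor cluster, and so does part of the brain's field. When much interference survives reference regression, projecting out uniform fields with homogeneous field correction can improve SNR despite sacrificing about half the sensor amplitude. Your regressed empty-shield runs, however, are uncorrelated and already at the noise floor, and the fixed mount keeps the sensors from moving with the head. There is no appreciable environmental residue to remove. The correction would cost signal and three dimensions, so use the ordinary pipeline.

1. Notch the mains frequencies and band-pass at 3–150 Hz. Inspect the channels and exclude any that are faulty.
2. Regress the three references out of each scalp channel, just as you did for the empty runs.
3. Cut epochs around each stimulus, including at least 200 ms beforehand. Reject trials with obvious artefacts and average the others.
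4. Estimate the noise covariance from the prestimulus data, which also capture background brain activity.
5. Register sensor positions and orientations to each MRI and compute the lead field. Use it unmodified.
6. Whiten at the full rank of your good channels, twelve if none was excluded, and calculate the minimum-norm estimate.
7. Report sensor and source SNR as |peak mean − baseline mean| / baseline standard deviation. Take a 3 ms window around the early peak, expected a little after 20 ms, and a baseline from −200 to −100 ms.
8. Confirm that the maximum lies near the central sulcus opposite the stimulated thumb. Plot the lead field norm at each cortical location, and be sceptical of peaks where it is low, particularly along the border of the array.

Keep collecting the empty-shield runs, since they will show whether conditions change in later sessions.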